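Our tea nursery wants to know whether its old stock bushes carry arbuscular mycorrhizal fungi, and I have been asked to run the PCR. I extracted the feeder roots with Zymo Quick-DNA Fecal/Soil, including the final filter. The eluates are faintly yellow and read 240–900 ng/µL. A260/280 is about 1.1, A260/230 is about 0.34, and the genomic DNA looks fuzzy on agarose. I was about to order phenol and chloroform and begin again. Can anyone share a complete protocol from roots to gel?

Before you order anything, run the PCR on what you have. Expect a good chance of bands. Phenolic-rich roots release substances that spoil absorbance ratios, but those remaining after the kit's inhibitor filter need not interfere in a diluted reaction. Fuzzy genomic DNA can also supply a short amplicon. CTAB with phenol and chloroform may raise the ratios a little and yet fail to amplify, even with PVP.

For extraction, grind roughly 250 mg of fine roots under liquid nitrogen and follow the kit through bead beating, the column and the filter. Top up the buffer if the tissue absorbs it. You have already done this part.

Next, bring each eluate to a nominal 20 ng/µL, using dilution factor = reading ÷ 20. For your 240 ng/µL sample, mix 2 µL with 22 µL of water. The true concentration is probably lower, but the ribosomal target has many copies, so little template is required.

Set up 25 µL Taq reactions containing 2 µL of diluted extract and the primers AMV4.5NF and AMDGR at 1 µM each. Give one tube water in place of template. Cycle 35 times through 45 seconds at 95 °C, 45 seconds at 58 °C and 60 seconds at 72 °C.

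On the gel, an extract passes if it gives a clear product near 300 bp and the water lane is empty. Disregard faint, much smaller products, which are likely primer dimers. Only sequencing confirms what the band is.

Repeat any negative at a stronger and a weaker dilution. Also spike it with known amplifiable DNA, running that DNA alone for comparison. Loss of the spike's band means inhibition; otherwise, suspect too little target.

If you later need cleaner DNA, predigest with proteinase K and β-mercaptoethanol and allow 2–3 hours for extraction. That has not been shown to improve detection. This advice rests on limited work with colonised coffee, so your first gel is the check for tea, and weakly colonised roots remain uncertain.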